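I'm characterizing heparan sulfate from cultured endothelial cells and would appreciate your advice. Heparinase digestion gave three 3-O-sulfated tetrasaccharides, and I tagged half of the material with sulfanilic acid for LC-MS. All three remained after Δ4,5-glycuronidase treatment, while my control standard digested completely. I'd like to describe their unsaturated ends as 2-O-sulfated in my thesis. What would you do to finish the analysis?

Test them with Δ4,5 2-O-sulfatase first, because 3-O-sulfated tetrasaccharides often resist active glycuronidase even without a 2-O-sulfate. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits for 24 hours at room temperature. Against an untreated aliquot, look for each peak to give way to one 79.96 Da lighter at a different retention time. Then compare your untagged compounds with standards of both types, since 2-O-sulfation shifts the maximum near 232 nm about 2 nm shorter. Claim the sulfate only where both observations support it.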